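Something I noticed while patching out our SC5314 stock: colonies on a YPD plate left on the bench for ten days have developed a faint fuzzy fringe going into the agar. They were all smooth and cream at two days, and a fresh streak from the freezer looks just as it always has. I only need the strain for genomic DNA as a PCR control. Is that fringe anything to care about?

No, that fringe is normal. SC5314 readily sends hyphae and pseudohyphae into the agar as colonies age and nutrients run low, and ten days on the bench is plenty of time. Smooth, cream colonies at two days and an unchanged fresh streak are just what a healthy stock should give. Filamentation is a change in growth form, so it won't affect your PCR control.

For the DNA, I'd use the fresh streak, simply because young yeast cells are easier to collect and lyse:

1. Grow one colony overnight in 3 to 5 ml YPD at 30°C with shaking.
2. Pellet about 1.5 ml and extract with a yeast kit or your usual method. Include bead beating or a Zymolyase or lyticase step, as the wall is the main obstacle to a good yield.
3. Use about 10 ng per PCR, and keep aliquots at minus 20°C so that you won't need to grow it again.

If you only need a short amplicon once, heating a speck of fresh colony in 20 µl of 20 mM NaOH at 95°C for ten minutes usually works. Spin it down and use 1 µl in a 25 µl reaction. The old plate can go in the autoclave waste.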